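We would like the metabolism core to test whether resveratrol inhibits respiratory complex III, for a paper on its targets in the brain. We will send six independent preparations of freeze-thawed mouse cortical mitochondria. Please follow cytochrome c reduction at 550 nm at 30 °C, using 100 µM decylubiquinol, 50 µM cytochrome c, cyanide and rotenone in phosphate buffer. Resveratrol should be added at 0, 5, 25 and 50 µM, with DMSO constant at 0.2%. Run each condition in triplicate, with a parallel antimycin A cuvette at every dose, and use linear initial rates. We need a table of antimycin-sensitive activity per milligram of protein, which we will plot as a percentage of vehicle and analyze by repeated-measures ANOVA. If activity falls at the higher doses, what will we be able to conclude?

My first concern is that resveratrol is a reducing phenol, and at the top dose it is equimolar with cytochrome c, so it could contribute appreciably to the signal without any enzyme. Does an antimycin cuvette at every dose take care of that? It does only if the side reaction runs equally fast whether complex III is working or blocked. Resveratrol could draw on the same cytochrome c and quinol as the enzyme, so that equality is not assured, and linear traces would not prove it.

The number you want is a difference, and it can fall in two ways. If the total rate stays at 100 while the antimycin rate climbs from 10 to 40, calculated activity drops by a third, although cytochrome c is being reduced as fast as ever. Your table and ANOVA would not distinguish that from a fall in the total.

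A lower value alone would therefore not establish inhibition. I would run the assay as written, but report the total and insensitive rates beside their difference, in absolute units for every preparation and dose. A falling total over a stable background would support inhibition. A steady total over a rising background would suggest nonspecific electron transfer, and if both move, both effects may contribute.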